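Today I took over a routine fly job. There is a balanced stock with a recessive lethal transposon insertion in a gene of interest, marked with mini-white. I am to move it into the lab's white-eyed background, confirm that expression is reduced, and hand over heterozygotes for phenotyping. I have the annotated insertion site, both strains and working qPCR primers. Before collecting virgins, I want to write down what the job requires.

What matters most is which pigmented offspring I keep. The annotation lists one insertion, but the balancer could be preserving a second on that chromosome. Once females carry it without the balancer, the two can recombine apart. Pigment depends on position and copy number, so my allele may turn out to be a weak orange previously hidden under red. That is true of jeb[k05644], where red marks the extra element. Testing for dead homozygotes would not rescue a bad choice, because both derivatives can be lethal.

So I need to save every shade and let DNA decide.

1. I will order primers spanning the boundary between transposon and gene, a pair within the transposon, and a pair for an ordinary genomic locus. The donor and recipient strains will be my controls.
2. In each generation, I will line up carriers of one sex and age and compare their eyes.
3. At the first difference, I will breed each shade separately and genotype the founders once larvae appear. Pooling them would leave me a mixture.
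4. I will advance lines with the boundary product. Those with only the internal and genomic products carry something else. If none is positive, I return to the donor.
5. Because a positive fly could have both insertions, I will keep crossing until its pigmented descendants are uniform, then repeat the PCR.
6. I will compare mRNA and phenotypes with wild-type siblings, retaining any other insertion as a further control.

I must not insist on halved expression. A fall of about a quarter is credible, and ΔΔCt = −log2(expression ratio) makes that only 0.4 cycles, so I need good biological replication. A wrong line may even show elevated expression, for reasons nobody has established.

Little is known about how widespread extra insertions are. Uniform eyes will not exclude one, so that claim would need insertion mapping or copy-number measurement.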